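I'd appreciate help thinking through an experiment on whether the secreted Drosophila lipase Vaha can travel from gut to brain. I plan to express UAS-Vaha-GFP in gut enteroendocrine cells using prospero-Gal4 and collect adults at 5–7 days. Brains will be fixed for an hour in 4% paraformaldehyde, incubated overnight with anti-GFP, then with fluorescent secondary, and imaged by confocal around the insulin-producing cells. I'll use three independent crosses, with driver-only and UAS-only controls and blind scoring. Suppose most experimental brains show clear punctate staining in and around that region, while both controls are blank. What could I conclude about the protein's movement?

Inferring transport from a tagged protein relies on a source tissue that expresses the construct and a destination that does not. Prospero serves as an enteroendocrine marker within the midgut, where it distinguishes those cells from their neighbours. That specificity does not extend to the whole fly. Prospero is also a major neural gene, and prospero-Gal4 is active in the nervous system, including the adult brain.

Even modest local expression could explain the staining, since protein made nearby avoids dilution in haemolymph and need not cross the blood–brain barrier. A secreted fusion would look punctate in the secretory vesicles of its producing cells or after uptake by neighbours. Both controls would remain blank either way, because neither contains both Gal4 and its target.

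The result would therefore show that driver-dependent GFP-containing protein is present in the brain, but would not establish movement from the gut. Local synthesis is a likely source. Testing transport requires a gut-restricted driver, or neuronal Gal80 such as nSyb-Gal80, with a nuclear reporter confirming that the brain, including glia, is silent while gut expression persists. Brain staining that survives this restriction and disappears when the signal peptide is removed would support gut-to-brain transfer, especially if intact fusion protein is detected in haemolymph.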